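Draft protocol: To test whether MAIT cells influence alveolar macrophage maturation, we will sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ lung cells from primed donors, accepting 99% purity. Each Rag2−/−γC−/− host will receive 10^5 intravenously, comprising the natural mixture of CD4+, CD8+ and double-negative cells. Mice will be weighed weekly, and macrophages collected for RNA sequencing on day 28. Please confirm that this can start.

Comments: The only quality check comes before the transferred material has multiplied. Proportions can change greatly during growth, so neither early purity nor early exposure to a depleting agent reliably tells you what will be there at the end.

In this design, conventional T cells that slip through the sort can make up roughly a tenth of the graft halfway to harvest. Their cytokines could alter macrophage transcription, and you would report that as a MAIT effect.

Antibodies against CD4 and CD8 may look incompatible with the natural mixture you want. In practice, a brief early course removes the conventional cells with little lasting change in lung MAIT frequency or subset balance. The reason is unknown and the evidence is limited, so amend the protocol as follows.

1. Record the subset split at sorting.
2. Give 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2 and on day 5 or 6, then stop.
3. In a pilot, compare treated and untreated recipients no earlier than day 14. Treatment should eliminate tetramer-negative T cells and leave all three MAIT subsets.
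4. Record cell numbers alongside percentages, and rule out masking by residual antibody if a coreceptor stain is absent.
5. Sequence macrophages from hosts given both antibodies but no cells as your baseline.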